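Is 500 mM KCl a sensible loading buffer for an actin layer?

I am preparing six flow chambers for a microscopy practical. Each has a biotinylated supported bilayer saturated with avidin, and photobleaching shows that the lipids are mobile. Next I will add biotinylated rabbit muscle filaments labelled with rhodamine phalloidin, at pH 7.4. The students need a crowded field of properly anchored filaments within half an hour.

Best answer: People commonly raise the salt to stop nonspecific sticking, but with avidin this can suppress capture too. Its positive charge pulls negative actin close enough for biotin to engage. Load at 50 mM KCl and expect good coverage within minutes. At 1 M, expect very little. Evidence at 500 mM is thin, so try a spare chamber before relying on it, or use neutravidin, which tolerates high salt. Check anchoring separately by blocking one chamber's avidin with free biotin. If many filaments remain after rinsing, change to neutravidin.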